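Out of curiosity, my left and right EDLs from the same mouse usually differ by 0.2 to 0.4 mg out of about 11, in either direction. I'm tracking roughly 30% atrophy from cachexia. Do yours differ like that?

I don't have measurements of my own, but that is a normal difference. It comes to about 2 to 4%, readily explained by tendon trimming, surface moisture and slight natural asymmetry. Because it goes in either direction, there is no sign of a systematic dissection bias.

A 30% loss is about 3.3 mg, roughly ten times your left-right difference, so carry on as you are. If both legs are untreated, average them to give one value per mouse. If you normalize, use tibia length, since cachexia and tumor mass both distort body weight.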